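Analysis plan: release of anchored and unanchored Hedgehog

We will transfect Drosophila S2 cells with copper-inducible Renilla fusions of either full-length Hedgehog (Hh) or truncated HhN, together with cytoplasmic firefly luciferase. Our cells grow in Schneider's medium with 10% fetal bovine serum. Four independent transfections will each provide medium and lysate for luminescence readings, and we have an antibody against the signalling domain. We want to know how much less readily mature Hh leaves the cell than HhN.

Rationale. All comparison cultures will receive extra cholesterol before and during expression. Hh consumes cholesterol when it cleaves itself, S2 cells cannot make sterols, and serum may not meet the demands of overexpression. Uncleaved precursor stays largely in the endoplasmic reticulum and adds to lysate luminescence, so a shortage would resemble retention by the anchor.

Supplementation. Once transfection is complete, we will add water-dispersible cholesterol to complete medium for five days, provisionally at 1× (4 µL of 250× stock per mL). We will then induce for 36 hours in fresh medium containing cholesterol and 100 µM copper sulfate. Both constructs will receive cholesterol at every medium change.

Dose selection. A pilot on this schedule will cover 0, 0.5×, 1× and 2×. Lysate blots will resolve processed fusion, near 56 kDa, from precursor, near 80 kDa, giving f = processed/(processed + precursor). We will adopt the lowest dose at which f plateaus and cells stay healthy.

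Outcome and controls. Secretion will be R = medium Renilla activity/lysate Renilla activity, with firefly activity monitoring cell health. If cholesterol was limiting, supplementation should raise f and R for Hh without raising R for HhN. If the carrier is available separately, we will test it alone, since it could itself affect release.

Residual precursor. We will report dose, f and R together, along with R/f as an estimate of release relative to mature cellular protein. This assumes that both forms are equally luminescent and only processed protein is released. At f = 0.5, uncorrected R would be about twofold too low.

Interpretation. We will not treat any remaining gap as anchor strength. HhN traffics differently, accumulating in the endoplasmic reticulum and Golgi, and is not a freely secreted baseline. Nor will we take cleavage as evidence of palmitoylation.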